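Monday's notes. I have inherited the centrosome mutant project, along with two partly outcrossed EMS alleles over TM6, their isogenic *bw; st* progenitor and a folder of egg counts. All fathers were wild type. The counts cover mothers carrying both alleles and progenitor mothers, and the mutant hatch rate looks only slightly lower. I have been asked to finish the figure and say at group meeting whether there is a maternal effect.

A quick verdict of "little or no effect" would assume that the progenitor is healthy. It could be losing about half its eggs before the first mitosis finishes, while my mutants fail later for another reason. That background defect is poorly characterized, so I must look for it myself and cannot just subtract it.

I need the TM6 sisters as well. Using them alone could inflate the effect by masking recessive background problems, so I will repeat all three crosses together, scoring 300 to 400 eggs each after 48 hours at 25°C.

If the controls are far apart, I need developmental stages. That means short lays, fixation near 50 and 90 minutes, and DAPI on at least 150 eggs per cross. Through cycle 8, I can use 1 + log2(nuclei), then switch to peripheral nuclei.

I will fit cycle against genotype and time by ordinal logistic regression, with three Holm-corrected contrasts. Then I will refit with the progenitor's arrest class removed from every group. Both fits and the removed fractions belong in the figure.

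I will believe an effect if the controls converge and the mutant differs from each. If it stalls where the progenitor does, I will propose transgenic rescue.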